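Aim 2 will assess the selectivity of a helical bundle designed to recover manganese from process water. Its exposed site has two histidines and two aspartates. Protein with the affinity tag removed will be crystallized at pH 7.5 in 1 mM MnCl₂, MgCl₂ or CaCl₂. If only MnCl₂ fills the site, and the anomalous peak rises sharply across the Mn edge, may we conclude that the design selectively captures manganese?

Reviewer's comment: Metal binding by the tag, a common objection, does not arise with cleaved protein.

My reservation is that the only contestants considered are those deliberately entered. Every preparation also contains things nobody weighed out, and one with high enough affinity can probably offset a large disadvantage in concentration. A measurement tuned to the expected winner will detect it even when it comes second.

Manganese usually beats magnesium and calcium at such ligands, but generally loses to zinc, which buffers, vessels and the protein itself can carry. With zinc in half the sites, the Mn edge would still produce a rise of roughly threefold. The error would therefore flatter the design, and the applicants might advance a bundle that actually prefers another metal. How often zinc intrudes in this way is unknown, so it must be measured here.

The proposed outcome would show that manganese binds. It would leave open a mixed or zinc-dominated site, although no zinc was added and only MnCl₂ produced density. Please add fluorescence spectra, excited at about 12 keV, of crystals with and without that salt. Then measure the site in one crystal, at low dose, below and above the edges of manganese (6.50 and 6.60 keV), zinc (9.60 and 9.70 keV) and any further metal found. Estimate rough occupancies from peaks normalized to sulfur. Include a co-crystallization with 10 µM ZnCl₂ in 1 mM MnCl₂, which should increase zinc's relative signal if it is a competitor. Describe the site as holding only manganese only if adequate data show no step at the other edges.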